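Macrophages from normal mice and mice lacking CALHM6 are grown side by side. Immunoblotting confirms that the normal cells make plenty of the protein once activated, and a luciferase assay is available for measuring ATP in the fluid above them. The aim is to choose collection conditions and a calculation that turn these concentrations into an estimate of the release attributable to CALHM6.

The immunoblot reports total protein, whereas a channel can export ATP only at the surface. CALHM6 is mostly intracellular until recruited, which probably explains why brief calcium removal, effective for CALHM1, yields no detectable CALHM6-dependent release.

At fixed volume, measured ATP is approximately background + (dependent release rate × time) − breakdown. Each term dictates a choice.

To obtain a useful rate, activate resting cells with 50 µg/ml poly(I:C) and 100 ng/ml LPS in medium with normal calcium. Because release is slow, make the time long, about three hours at 37°C, and never replace the medium. To limit breakdown over that interval, keep 1 mM ARL 67156 in every well from the outset.

Background remains. Subtracting inhibitor-only wells removes resting release, and subtracting the corresponding rise in equally dense knockout cultures removes other stimulated routes. Therefore:

Dependent release = (stimulated − unstimulated wild type) − (stimulated − unstimulated knockout).

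This assumes negligible lysis and comparable ATP survival, which LDH and spike recovery can check. It establishes dependence on CALHM6 without proving passage through its pore.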